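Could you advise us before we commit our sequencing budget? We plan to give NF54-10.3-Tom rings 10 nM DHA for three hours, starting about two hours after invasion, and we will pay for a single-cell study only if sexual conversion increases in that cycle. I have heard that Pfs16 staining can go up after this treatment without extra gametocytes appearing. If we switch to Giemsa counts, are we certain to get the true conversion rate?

What stands out is that you are measuring in the very cycle you treat, with the line and ring age in which Pfs16 positivity is known to climb while reporter and smear counts barely move. Switching is sensible, but it cannot guarantee the true rate, because artemisinins can kill young gametocytes before you count them.

Run a no-drug arm alongside, and wash out the DHA after the pulse. Take total parasitaemia on day 1, ahead of schizont rupture, and keep 50 mM N-acetylglucosamine present from then on. Count gametocytes per red cell by Giemsa on day 4, divide by day-1 parasitaemia and multiply by 100. Inspect gametocytaemia itself too, as losing parasites from the denominator lifts the rate.

If you can obtain a gexp02 reporter line, reading it 30–40 hours after invasion helps separate conversion from subsequent death. Both approaches are workable, and neither has been shown to be more accurate.

Commit the budget only if gametocyte counts or an independent reporter show an increase. More Pfs16 staining alone leaves conversion unconfirmed and does not meet your condition.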